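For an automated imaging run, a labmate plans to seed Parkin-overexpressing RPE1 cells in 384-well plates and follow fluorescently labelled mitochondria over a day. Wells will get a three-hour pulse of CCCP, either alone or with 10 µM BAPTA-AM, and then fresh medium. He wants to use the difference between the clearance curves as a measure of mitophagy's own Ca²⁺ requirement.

Those curves would be confounded, because 10 µM BAPTA-AM markedly inhibits general autophagic flux in these cells. Time-lapse imaging does not remove that problem, and a short pulse is not proven to avoid it. He should dispense 5 µM, which hinders clearance without detectably disturbing flux, and vet any further doses with a bafilomycin A1 LC3 blot. The remaining inhibition may come from chelation or from an off-target action. Run the plates at 5 µM, adding flux-checked wells with all three IP3 receptors silenced to test Ca²⁺ dependence independently.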